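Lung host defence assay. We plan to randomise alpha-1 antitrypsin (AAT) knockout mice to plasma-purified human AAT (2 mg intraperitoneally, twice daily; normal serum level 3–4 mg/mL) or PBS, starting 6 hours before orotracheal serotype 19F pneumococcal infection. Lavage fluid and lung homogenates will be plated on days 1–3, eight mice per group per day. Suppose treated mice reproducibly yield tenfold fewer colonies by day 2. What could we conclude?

AAT inhibits neutrophil elastase, which can otherwise damage lung tissue and cleave opsonins and phagocyte receptors. Injected intraperitoneally, it enters the circulation and reaches the airspaces, especially once they are inflamed. A mouse has roughly 1 mL of plasma and a few millilitres of extracellular fluid, so repeated 2 mg doses should build towards the normal range. Plating both lavage and homogenate counts the bacteria in the airspaces and those retained in tissue.

Because the protein comes from human plasma, it could carry traces of antibody against the 19F capsule. As a rough estimate, even 1% IgG contamination would supply 20 micrograms per dose, of which only a few parts in ten thousand would recognise that capsule. Accumulated over two days, this would give around 10 nanograms per millilitre, well below the hundreds usually associated with protection. It is therefore an unlikely explanation for a tenfold effect.

We could conclude that AAT replacement, begun before infection, improves early control of pneumococci in the lungs of deficient mice, lowering the viable burden by about 90% by day 2. Reduced elastase damage to host defences is a plausible explanation, although colony counts do not distinguish faster killing from slower growth. Counts should be log-transformed and compared by treatment and day, with each mouse as one observation, and reported as geometric mean ratios with confidence intervals for lavage and tissue separately.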